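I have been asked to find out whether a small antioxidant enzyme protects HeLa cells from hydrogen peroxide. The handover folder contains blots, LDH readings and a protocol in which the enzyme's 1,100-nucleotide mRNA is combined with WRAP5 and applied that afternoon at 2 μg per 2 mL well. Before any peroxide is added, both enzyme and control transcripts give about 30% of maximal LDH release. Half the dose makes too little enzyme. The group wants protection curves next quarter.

I cannot interpret protection cleanly in cells that delivery has already injured. Subtracting the baseline would not remove any effect of that injury on peroxide sensitivity. A lower dose would be my first choice, but it is ruled out.

That leaves particle age. Same-day mixing sounds safest, yet assembled WRAP5 particles can lose much of their toxicity over one to three months in the cold while still delivering well. Free peptide might join the particles or stick to the tube, though neither idea has been tested. I don't know whether a shorter wait works, so I will allow a month.

1. I will formulate both transcripts today, so that age cannot masquerade as protection. Nanomoles of peptide equal 3 × micrograms of mRNA × charge ratio ÷ positive charges. At ratio 5, with five charges, each 80 μg batch takes 240 nmol.
2. I will dilute peptide and mRNA to matching volumes in 5% glucose, add the mRNA to the peptide, leave it for 30 minutes and sonicate for five.
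3. The finished particles will stay at 4 °C. I will hold back peptide and frozen mRNA for fresh controls.
4. Before use, I want dynamic light scattering to show 50–90 nm and polydispersity around 0.4 or less. A heterogeneous batch gets another five minutes of sonication.
5. Old and new particles will share a plate. Serum nearly abolishes expression if present during uptake, so I will add it to 10% only after four hours.
6. At 24 hours I will calculate LDH toxicity as 100 × (treated − untreated) ÷ (fully lysed − untreated). All lysates go on one blot, because separately normalized blots cannot establish equal potency.

I will start the peroxide curves with stored particles if toxicity drops, ideally well below 20%, and enzyme levels suffice. If expression vanishes too, I will suspect lost material. Support for this approach is limited to a short reporter, so my transcripts need this check.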